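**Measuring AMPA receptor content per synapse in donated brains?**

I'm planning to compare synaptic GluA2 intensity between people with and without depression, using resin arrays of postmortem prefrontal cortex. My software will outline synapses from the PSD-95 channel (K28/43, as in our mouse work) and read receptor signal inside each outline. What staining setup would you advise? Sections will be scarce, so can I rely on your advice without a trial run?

Partly. You can rely on K28/43 giving no specific signal in autopsy cortex arrays, so its outlines would not represent synapses. It is also established that its siblings K28/37, K28/74 and K28/77 label synapses there.

You cannot assume which suits your blocks best, or that your GluA2 antibody carries over. Spend a few sections staining donor and known-good mouse tissue together with the siblings, your GluA2 antibody, an independent antibody to each target, and anti-synapsin. Once the antibodies to each target agree at synapses, draw every outline with one passing sibling.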